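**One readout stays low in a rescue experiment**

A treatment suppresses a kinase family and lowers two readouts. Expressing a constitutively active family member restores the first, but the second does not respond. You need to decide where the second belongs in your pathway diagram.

Most people would recheck construct expression, repeat the experiment, and then draw a separate pathway. Those checks miss that the other isoforms remain inhibited, and one may control the second readout.

Knock down each expressed isoform selectively and compare both readouts. Check whether family-wide inhibitors mimic the treatment, and whether blocking its effect on the shared upstream regulator weakens the response. If these tests converge on another isoform, attempt rescue with its active form. Until then, report only that the supplied isoform was insufficient, and leave family involvement open in the diagram.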